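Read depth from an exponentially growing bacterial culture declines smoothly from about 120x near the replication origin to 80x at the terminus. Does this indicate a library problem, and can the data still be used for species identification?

No, this is the normal pattern for a growing culture, and the data are fine for species identification. Replication starts at the origin and proceeds in both directions towards the terminus, so cells partway through the process carry more copies of the DNA near the origin. Your ratio of 1.5 is quite ordinary for exponential growth. Library bias usually gives patchy depth or dips that track GC content, rather than a smooth slope along the chromosome.

The gradient changes how often each region was read, but leaves its sequence unaffected, and even 80x is ample for assembly. There is no need to normalise the depth or resequence.

Assemble as usual, with SPAdes for Illumina reads or Flye for long reads. Then upload the assembly to the TYGS web server, which compares it with type strains, or run GTDB-Tk if you prefer to work locally. An average nucleotide identity of at least 95 to 96% to a type strain, or digital DNA hybridisation of at least 70%, supports assignment to that species. Both separate close relatives better than 16S alone. Before reporting the name, run CheckM2 as a routine quality check, looking for completeness above about 95% and contamination below 5%.

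The slope only matters if you later use depth to estimate copy number. In that case, compare suspected duplications with their neighbouring regions, and extract from a stationary phase culture when you want flatter coverage.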